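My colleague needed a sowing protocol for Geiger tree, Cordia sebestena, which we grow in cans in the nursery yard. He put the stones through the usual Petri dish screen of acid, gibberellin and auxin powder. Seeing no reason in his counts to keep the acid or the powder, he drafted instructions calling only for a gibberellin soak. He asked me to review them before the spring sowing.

I would not drop either step yet. With stony seed, gibberellin alone can win in dishes yet fail in draining soil, where an apparently poor combination may succeed. Watering may wash the hormone away before it penetrates an unscarified stone. That explanation is untested and the evidence comes from one related species, so check in our own cans with normal irrigation. Sow about 70 stones each untreated, with each single treatment, with acid plus gibberellin, and with all three. Choose by live seedlings per stone sown after at least two months.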